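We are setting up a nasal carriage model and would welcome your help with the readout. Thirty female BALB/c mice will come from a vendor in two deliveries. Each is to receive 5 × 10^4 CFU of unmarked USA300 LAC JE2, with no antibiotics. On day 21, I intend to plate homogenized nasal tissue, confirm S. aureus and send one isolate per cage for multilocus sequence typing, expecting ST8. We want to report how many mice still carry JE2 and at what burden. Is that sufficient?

Sequence the spa repeat region of the colonies you recover and compare it with verified JE2 stock. In this very model, mice can yield another ST8 strain and no detectable JE2. Your plates, species test and sequence type would all suggest success, since multilocus typing reads just seven conserved genes. The likely cause is a resident strain that blocks yours. The stranger could also come from your facility or inoculum, and typing reveals the mismatch whatever its origin.

Arrange the work in this order.

1. Culture nasal and fecal samples from both deliveries before dosing. Freeze any isolates and a sample of each inoculum. One delivery cannot vouch for the other, as the same dose may establish in one batch and go undetected in the next.

2. If you find carriers, try leaving out their cages or housing them apart.

3. Order extra mice with each delivery for sham inoculation, and cage them separately. They help reveal carriage that the screen misses.

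4. On day 21, count the colonies and pick 14 at random per mouse for spa typing. Also type the inoculum and any arrival or sham isolates. The chance of missing a strain at frequency f among n colonies is (1 − f)^n, so 14 picks catch a 20% minority about 95% of the time. Rarer JE2 may escape notice.

5. Compare the types. The return of an arrival type points to earlier carriage, while an unfamiliar type may mean missed carriage or contamination. Spa cannot separate two strains that share a type, so use whole-genome comparison if JE2's type appears in arrival or sham cultures, or if baseline status is unknown.

6. Multiply total CFU by the matching fraction. A total of 6,000 CFU with 7 of 14 matches would give an estimated 3,000 CFU of JE2.

Report a mouse as carrying JE2 only when its colonies match and that strain is absent from baselines and shams. Record a positive plate with no matches as JE2 not detected.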